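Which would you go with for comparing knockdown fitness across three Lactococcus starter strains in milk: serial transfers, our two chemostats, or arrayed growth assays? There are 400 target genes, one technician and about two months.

I'd go with pooled serial transfers. One technician can run all three strains side by side with replicates, and batch growth with acidification resembles what a starter actually does. Two chemostats would need repeated runs and cope badly with clotting milk, while arraying means at least 1,200 constructs in a medium too opaque for ordinary OD readings.

Assuming CRISPRi, use four or five guides per gene plus 100 nontargeting controls, choosing sites conserved in all three genomes. Grow four replicates per strain in 10% reconstituted skim milk at 30°C. Three 1:100 transfers give about 20 generations and easily maintain 1,000 cells per guide. Transfer before the milk sets, at around pH 5.5, using a pilot to find timings or dilutions that fit the working day. Sequence the start and the first and third transfers, giving 36 samples at one to two million reads each.

Estimate generations from plate counts and sample all three strains at matched generation numbers, so faster strains don't simply look more sensitive. Dividing by generations may not fix a mismatch, because strong depletion can level off and then looks milder in the strain that doubled more. If they end up unequal, plot guide log2 fold changes between strains and judge genes by their departure from a smooth fitted curve. Include a few known essential genes to reveal differences in knockdown strength. Try the DNA extraction early, too, since clearing casein with trisodium citrate before pelleting makes it much easier.

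Allow three weeks for library construction and pilots, one for the screen, two for sequencing and two for retesting. Transformation is the biggest schedule risk, so test it and induction in every strain immediately, aiming for 50 to 100 transformants per guide. If you use nisin induction, check that each strain has nisRK or supply it.

Arrayed assays are better for confirming your top 20 or so hits by acidification rate. Add prtP and its partner prtM where present, because neighbors share peptides and can mask their defects in a pool. I'd only choose the chemostats if you needed a fixed growth rate or pH in a clear medium.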